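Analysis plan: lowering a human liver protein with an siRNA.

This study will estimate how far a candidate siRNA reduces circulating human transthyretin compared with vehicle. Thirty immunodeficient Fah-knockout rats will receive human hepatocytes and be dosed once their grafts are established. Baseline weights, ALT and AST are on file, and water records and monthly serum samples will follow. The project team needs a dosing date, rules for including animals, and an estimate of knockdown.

The comparison requires hosts that survive months of graft expansion, so NTBC changes will be dated in advance. Restoring the drug after weight loss, as in mice, tends to come too late because a rat's weight is an unreliable guide to its liver damage. Simply leaving rats on a reduced dose also kills them within weeks.

1. **Qualification.** Support for the regimen is thin, and scheduling has not been tested apart from its other components. Small untransplanted groups will establish a concentration that injures the liver while extending survival, followed by the longest repeatable exposure, judged by survival, enzymes and fibrosis. Ki67 staining must show host proliferation that retrorsine suppresses.
2. **Transplantation.** Rats maintained on 5 mg/L NTBC will receive intraperitoneal retrorsine at 30 mg/kg, followed two weeks later by 2.5 million hepatocytes via the portal vein.
3. **Water schedule.** Unless qualification indicates otherwise, an 11-day cycle will run from one week before surgery to the end of the study: **seven days at 0.2 mg/L and four at 5 mg/L**. Technicians will receive every date beforehand.
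4. **Deviations.** Illness or falling weight will justify early rescue or euthanasia. No injury phase may be lengthened, since two extra days per cycle can cost about half a cohort.
5. **Inclusion.** Dosing is provisionally set for month seven, when successful grafts may make up around 30% of the liver. Animals must exceed a human albumin threshold fixed before allocation. Numbers will allow for some deaths and stalled grafts.
6. **Estimation.** Eligible rats will be randomized within albumin strata and sampled on matching cycle days. Each rat's final transthyretin will be divided by its baseline. Percentage knockdown is 100 × (1 − treated geometric mean ratio / vehicle geometric mean ratio), reported with a confidence interval.
7. **Verification.** Human marker staining across whole sections of three lobes will confirm repopulation. Every loss and exclusion will be reported.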